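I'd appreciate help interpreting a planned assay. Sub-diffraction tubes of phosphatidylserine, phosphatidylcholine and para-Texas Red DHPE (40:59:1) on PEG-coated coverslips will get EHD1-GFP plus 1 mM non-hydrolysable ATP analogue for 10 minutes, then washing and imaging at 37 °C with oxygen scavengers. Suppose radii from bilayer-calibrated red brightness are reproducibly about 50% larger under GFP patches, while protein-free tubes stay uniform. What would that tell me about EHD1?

I'll start with what the brightness measures. For a tube below the diffraction limit, fluorescence per unit length tracks membrane area, and therefore radius. A tube of roughly 20 nm radius would have to reach 30 nm to give this signal. Lipids diffuse at a few square micrometres per second, so they cross a micrometre-long patch in under a second, and ten minutes is ample for membrane to redistribute.

Could bound protein simply brighten the dye? It would need to raise emission by half. Texas Red is already an efficient emitter, with only modest self-quenching to relieve at 1 mol%, and the para isomer lacks the ortho isomer's marked sensitivity to local pH, through which protein binding can change brightness. Concentrating the probe from 1% to 1.5% also seems unlikely when phosphatidylserine outnumbers it fortyfold as an anionic binding partner. GFP is barely excited at Texas Red wavelengths, so it should add little through bleed-through or energy transfer.

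I also wonder whether the nucleotide-bound state lasts until imaging. At 1 mM, the analogue exceeds a typical micromolar protein concentration roughly a thousandfold and isn't consumed. Some could dissociate after washing, but any resulting scaffold loss should shrink the effect, and the GFP shows me where protein remains.

I would conclude that EHD1 assembles into scaffolds that locally widen these tubes, to about 1.5 times the bare radius, without needing ATP hydrolysis. The uniform protein-free tubes argue against it merely settling on existing bulges. This shows membrane remodelling, while leaving open whether EHD1 can cut the tubes or needs bound nucleotide to widen them, which ATP and nucleotide-free conditions would address.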